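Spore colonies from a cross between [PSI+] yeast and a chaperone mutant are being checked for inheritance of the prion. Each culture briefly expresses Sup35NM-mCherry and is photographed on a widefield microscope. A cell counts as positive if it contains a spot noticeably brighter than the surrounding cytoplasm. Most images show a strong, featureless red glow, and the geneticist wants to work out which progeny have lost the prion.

Let A be light from aggregated fusion, S from soluble fusion and F from free fragments. Spot contrast scales roughly as A/(S + F). Prion loss removes A, but cleavage into fluorescent fragments lowers A and raises F. Both flatten the image. This probably explains why [PSI+] cells usually look diffuse with Sup35NM-mCherry, although the mechanism is unproven.

These progeny are therefore undetermined. Restore contrast by retesting with Sup35NM-GFP or Sup35NM-TagRFP-T beside identically induced [PSI+] and [psi-][pin-] controls. Infer loss only if that construct reveals spots in the known positive.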